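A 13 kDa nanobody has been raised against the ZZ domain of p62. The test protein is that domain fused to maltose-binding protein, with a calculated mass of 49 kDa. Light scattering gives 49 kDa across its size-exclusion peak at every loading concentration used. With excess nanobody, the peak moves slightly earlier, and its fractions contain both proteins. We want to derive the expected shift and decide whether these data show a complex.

A size-exclusion column separates particles by how much pore volume they can enter. Elution volume is Ve = V0 + K × Vi, where V0 is the void volume, Vi is the pore volume, and K falls as hydrodynamic radius rises.

A particle containing n subunits of mass m, each carrying one binder of mass b, has mass n(m + b). If the unbound particle contained n0 subunits, binding multiplies its mass by (n/n0)(1 + b/m).

The first factor matters for assemblies such as full-length p62, where even a binder far from PB1 can lower n enough to make elution later. Here the measured mass equals that of one chain. Thus n0 is 1, and there is no assembly to lose.

For one-to-one binding, the ratio is simply 1 + 13/49, giving 62 kDa. For similar compact shapes, radius scales with the cube root of mass and rises by about 8 percent. A slightly earlier peak is therefore expected.

Confirm that nanobody alone elutes later, then read the shift and co-elution as complex formation.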